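Can a specimen look well prepared and still have lost what matters? Rice leaves that are briefly fixed and then soaked in a clearing solution become transparent, yet their fluorescent proteins can go dim, possibly because the fixative penetrated poorly. Positive cells are then missed. In general, removing an obstacle to measurement endangers whatever is poorly secured nearby.

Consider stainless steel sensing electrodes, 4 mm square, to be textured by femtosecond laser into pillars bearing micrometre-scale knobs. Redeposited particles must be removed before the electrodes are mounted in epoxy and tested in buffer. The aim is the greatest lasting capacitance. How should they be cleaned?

The particles are the obstacle, cleaning corresponds to clearing, and the knobs supply the signal. If they come away, steel will appear to respond poorly to texturing. A leaf can be fixed more thoroughly, whereas here the removal itself must be milder.

The available guidance comes from Pt-10Ir textured near 10 J/cm². One minute of ethanol sonication can strip 5–10 µm pieces from that texture, diminishing capacitance and charge storage while it still looks sound. CO₂ snow stabilizes it about as well, removes pieces up to 2–4 µm and generally spares more performance.

Steel may differ, so start with snow and test it against sonicated and uncleaned parts, at least three of each. Image the same pillars before cleaning, afterwards and following repeated cycling, and adopt the treatment giving the highest capacitance on a stable surface.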